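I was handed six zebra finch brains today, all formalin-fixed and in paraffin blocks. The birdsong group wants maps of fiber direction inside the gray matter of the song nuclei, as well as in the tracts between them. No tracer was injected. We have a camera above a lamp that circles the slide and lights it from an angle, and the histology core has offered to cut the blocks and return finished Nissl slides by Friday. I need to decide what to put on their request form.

The hard part of this job is the gray matter, so I should ask for the slides with the wax still on. Our rig does computational scattered light imaging (ComSLI), which depends on refractive index differences, and paraffin probably strengthens those around fine fibers. Xylene would leave the sections nearly transparent. I would still get convincing tracts, but gray matter directions would sink into noise, and Nissl staining would bring back only some.

My order of work will be as follows.

1. I will have sections cut at about 5 µm, floated onto glass and dried below the wax's melting point. The form must say no xylene, alcohols, stain or solvent-based mountant.
2. I will clean the bare glass, because dust and scratches scatter too.
3. I will set exposure on a waxed section and hold it for all angles. Our preset for stained slides may saturate the camera.
4. With the lamp at about 45°, I will photograph a full circle in 10° steps, then repeat with a diffuser.
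5. I will divide each tissue frame by the blurred, normalized diffuser frame from the same angle.
6. In each pixel's curve of brightness against lamp angle, I will find peaks roughly 180° apart. Each pair gives an in-plane orientation of (φ₁ + φ₂)/2, modulo 180°, and extra pairs mean crossings.
7. Only after inspecting the nuclei will I send the slides for staining, then rescan them for anatomical reference.

The evidence for the benefit of wax is thin and mostly qualitative, so I should check it in finch tissue. I want clear peak pairs and locally coherent directions that recur in the next section. Tract directions should also match before and after staining, though that alone cannot vouch for the nuclei. I will report oriented structures, since scattering cannot tell me which are axons.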